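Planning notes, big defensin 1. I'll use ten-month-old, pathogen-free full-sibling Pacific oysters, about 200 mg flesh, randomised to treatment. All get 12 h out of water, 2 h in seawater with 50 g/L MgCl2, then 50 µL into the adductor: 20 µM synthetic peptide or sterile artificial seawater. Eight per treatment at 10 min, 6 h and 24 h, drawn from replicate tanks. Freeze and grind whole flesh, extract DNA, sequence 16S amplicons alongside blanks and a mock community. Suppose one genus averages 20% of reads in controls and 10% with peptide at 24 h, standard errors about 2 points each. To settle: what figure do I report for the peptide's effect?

Air exposure, magnesium anaesthesia and the needle could each disturb the microbiota, so I should consider whether handling contributes to the gap. Both groups get the same sequence, the same injected volume and the same 24 h to recover, so those disturbances are already in the control value of 20%. Randomising siblings and drawing from replicate tanks guards against differences in stock or water. The comparison with the time-matched seawater controls therefore estimates the effect of adding peptide under these conditions, and there is nothing further to subtract.

The difference is 10% minus 20%, or −10 percentage points. Treating the groups as independent, its standard error is the square root of (2² + 2²), about 2.8 points. With eight oysters per group, the t multiplier is about 2.1, giving a 95% margin of roughly 6 points. The interval excludes zero comfortably. The ratio of the means is 0.5, and since the measurement is a share of reads, I'll state it as relative abundance.

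I'll report that big defensin 1 lowered this genus's relative abundance at 24 h by 10 percentage points compared with seawater-injected controls, from 20% to 10% (approximate 95% confidence interval for the reduction, 4 to 16 points; eight oysters per group). That is about a halving of its share.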